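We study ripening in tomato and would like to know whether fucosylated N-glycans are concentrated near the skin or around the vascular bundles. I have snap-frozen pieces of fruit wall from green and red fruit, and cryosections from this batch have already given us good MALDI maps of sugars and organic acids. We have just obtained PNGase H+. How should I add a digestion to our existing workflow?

Fix your uncut pieces in 10% formalin for 24 hours and process them into paraffin blocks. Good sugar maps do not predict success here, because N-glycans must be cleaved from proteins that stay in place and within the enzyme's reach. Without crosslinking, those proteins may be lost or inaccessible, and the glycan images can be blank.

Place green and red sections, 7 µm thick, side by side on an indium tin oxide slide. Warm it for an hour at 60°C, remove the wax and rehydrate. Retrieve by steaming for half an hour in citraconic buffer at about pH 3, then desiccate it unrinsed. The customary water exchange would remove the acidity your enzyme needs. Apply PNGase H+ at roughly 100 U/mL, keep the slide humid at 37°C for two hours, and coat it with CHCA.

This advice rests on limited work in nodules, and experience differs between laboratories. Confirm that one tomato section yields fucosylated glycans before embedding the rest. Keep some fruit frozen for metabolites, which the processing solvents extract.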